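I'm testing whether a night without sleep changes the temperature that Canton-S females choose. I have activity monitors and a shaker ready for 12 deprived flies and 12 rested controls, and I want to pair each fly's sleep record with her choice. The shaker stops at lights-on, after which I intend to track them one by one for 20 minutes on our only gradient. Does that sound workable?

That queue lasts over eight hours. Two hours of recovery sleep can erase the warm shift, and preference rises through the day anyway.

Instead, give each female three minutes, then take one temperature reading where she sits. Lone flies settle by then, so tracking longer yields much the same answer. With two minutes of handling, all 24 fit into two hours. Alternate the groups, and stagger the end of deprivation so that recovery time matches.

This timing has had little independent checking, so first compare 3, 10 and 20 minutes on about a dozen spare flies each.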